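A worm biologist would naturally assume that a diet which lengthens life will show up in the standard survival test. At 25°C, however, diet mostly changes early deaths, and later deaths can dilute or reverse the difference. The test adds up all ages and may find nothing. Any sum over opposing parts can conceal large effects in this way.

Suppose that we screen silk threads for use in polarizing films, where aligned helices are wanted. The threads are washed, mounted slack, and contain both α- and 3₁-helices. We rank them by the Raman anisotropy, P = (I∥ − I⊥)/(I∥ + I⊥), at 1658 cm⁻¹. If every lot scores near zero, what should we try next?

This peak pools helix types as the survival test pools ages. Axial α-helices give positive P and axial 3₁-helices negative P, so good lots could be discarded. Cancellation probably occurs in at least one silk, but needs testing in ours. Deaths can be reweighted by age, whereas overlapping helices call for other bands.

1. Record both polarizations over 1150–1750 cm⁻¹, preserving relative intensities.
2. Fit them jointly, and calculate P at 1266, 1241 and 1416 cm⁻¹.
3. Keep lots with clear polarization at 1266 and 1416 cm⁻¹. Never rely on 1241 alone, which includes β-sheet.
4. Record "consistent with random" only when all helical bands are near zero with small uncertainties, and mark other patterns inconclusive.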